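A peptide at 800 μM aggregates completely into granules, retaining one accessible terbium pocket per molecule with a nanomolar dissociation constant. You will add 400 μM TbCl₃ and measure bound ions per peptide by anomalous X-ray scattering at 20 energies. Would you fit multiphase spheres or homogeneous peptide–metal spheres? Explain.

Model answer: The resonant signal counts every terbium ion in a granule, and such a sum overstates one pool if others contribute. Carbon labelling similarly exaggerates a leaf's photosynthetic malate, probably because other malate becomes labelled. With excess lanthanide, granules probably accumulate salt, and omitting a salt phase can inflate binding around tenfold.

Here, though, pockets outnumber ions two to one, at a concentration far above the dissociation constant. Mass action leaves only nanomolar free terbium, so bound metal is essentially the total. A salt phase would add poorly constrained parameters with nothing to describe. I would subtract the background, fit homogeneous spheres and report the ratio directly, expecting about 0.5.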